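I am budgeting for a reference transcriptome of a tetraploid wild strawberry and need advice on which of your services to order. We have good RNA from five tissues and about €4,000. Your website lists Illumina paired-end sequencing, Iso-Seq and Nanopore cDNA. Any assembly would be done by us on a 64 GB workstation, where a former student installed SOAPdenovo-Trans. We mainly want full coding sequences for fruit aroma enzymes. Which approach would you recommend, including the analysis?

Order Iso-Seq. Its accurate, full-length reads need no assembly and can separate the similar gene copies in a tetraploid, which SOAPdenovo-Trans would tend to merge or fragment.

1. Request a quote for five barcoded tissues, totalling roughly 5 to 10 million Kinnex reads. Weight the pool towards ripe fruit, where many aroma genes peak.
2. Ask for clustered, high-quality transcripts, so your workstation can comfortably handle the rest.
3. Predict coding sequences with TransDecoder and check completeness with BUSCO. Avoid further clustering by similarity, which merges copies.
4. Find candidates by searching with known strawberry enzymes, such as AAT, NES1, QR and OMT, and align them to the Fragaria vesca genome.

Spend any remainder on replicated Illumina fruit libraries for expression. Choose Nanopore only if Iso-Seq exceeds your budget, as its errors complicate separating copies.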